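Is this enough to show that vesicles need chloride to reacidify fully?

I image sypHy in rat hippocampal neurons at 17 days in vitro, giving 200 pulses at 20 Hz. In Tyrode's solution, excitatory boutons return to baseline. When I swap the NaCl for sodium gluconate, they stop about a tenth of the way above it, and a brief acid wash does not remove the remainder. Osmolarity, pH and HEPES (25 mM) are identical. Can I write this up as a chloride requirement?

Not yet, because your plateau may disappear without any chloride being restored. Try gluconate with 5 mM HEPES, and methanesulfonate with your usual 25 mM. Either can permit complete recovery.

The catch is that removing chloride makes final vesicle pH sensitive to whatever buffer was swallowed during endocytosis. The likely reason is that the pump delivers only a limited number of protons before stalling. Your Tyrode's control has no such limit, so the same HEPES is harmless there. Your acid wash shows that the signal is inside, but says nothing about why.

For the paper, run all three anions at both HEPES concentrations. Normalise to the rise at the end of the train, since substitution shrinks responses, and fit exponentials with a free offset. Then isolate acidification from endocytosis by switching rapidly to MES saline at pH 5.25 as the train ends. Image at about 5 Hz and fit the protected signal, using an unstimulated quench for background. Controls should have a time constant of around 5 seconds at room temperature.

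The evidence here is narrow, so let your own controls decide. If only the slowing survives, write that chloride accelerates acidification and that the plateau depends on buffering.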